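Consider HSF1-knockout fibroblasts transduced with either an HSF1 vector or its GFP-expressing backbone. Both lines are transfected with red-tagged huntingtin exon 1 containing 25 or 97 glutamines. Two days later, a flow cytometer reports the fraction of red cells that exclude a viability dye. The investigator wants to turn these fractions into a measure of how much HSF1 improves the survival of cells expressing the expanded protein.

Follow what a cell has to survive. Let b be its chance of surviving culture and reagent. Receiving DNA and expressing the tag multiplies that by g. Attaching huntingtin contributes a further factor h, and expanding it contributes m. The viable fractions are then:

V(reagent) = b
V(tag) = b × g
V(Q25) = b × g × h
V(Q97) = b × g × h × m

The familiar ratio Q97/Q25 returns only m, and Q97/tag returns h × m. Both discard g. Yet cells short of chaperones may die from overexpression itself, so g or h may be exactly what HSF1 restores. If rescue doubled g and changed nothing else, survival would double while both ratios stayed put.

To keep those factors, divide by b alone:

V(Q97) / V(reagent) = [V(Q97) / V(tag)] × [V(tag) / V(reagent)]

The procedure follows from this.

1. Four unknowns need four conditions per line, so plate DNA-free reagent, tag, Q25 and Q97. Carrying a GFP backbone can alter g, so measure the transduced lines themselves, ideally beside wild-type and untransduced knockout cells.
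2. Measure dye exclusion with 48 hours among the time points. Apply the red gate only to transfected wells. The algebra assumes comparable populations, so check the conclusion again with all wells gated alike.
3. Examine b, which may differ between lines, and divide each of the three constructs by its own line's b.
4. If g is near one throughout, cancelling it loses little, and the tag is a well-matched denominator. Otherwise, stay with b and present the tag and Q25 values with Q97.
5. Read recovery of the controls on rescue as suggesting protection from general expression stress. Only m below one supports toxicity from the expansion.

The algebra cannot say how far g or h will fall, and experimental support extends to just one gene in immortalised fibroblasts. Estimate both from your own wells.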